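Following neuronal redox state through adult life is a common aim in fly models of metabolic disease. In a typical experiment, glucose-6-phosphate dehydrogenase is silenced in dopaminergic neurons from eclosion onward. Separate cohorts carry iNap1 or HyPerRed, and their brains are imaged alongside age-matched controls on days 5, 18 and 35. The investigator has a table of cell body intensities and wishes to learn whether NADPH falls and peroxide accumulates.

First confirm that each sensor still works in every genotype at every age. Require fluorescence above sensorless tissue and a response to an oxidant challenge, and compare only ages at which all groups pass. Chronic redox disruption can extinguish sensors beyond normal age-related fading, so stressed neurons may misleadingly appear low in peroxide despite age matching. The evidence is qualitative and the timing unknown, which makes direct testing necessary. Tally dark specimens by genotype as unmeasurable. At late ages, assess oxidative damage in fixed siblings by dividing 4-hydroxynonenal staining by N-cadherin staining within a defined region.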